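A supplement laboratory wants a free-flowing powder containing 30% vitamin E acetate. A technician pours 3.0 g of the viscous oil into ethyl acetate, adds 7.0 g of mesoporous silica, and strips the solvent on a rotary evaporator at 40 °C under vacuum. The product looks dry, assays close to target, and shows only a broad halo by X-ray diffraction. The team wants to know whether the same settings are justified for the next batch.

Keep evaporating at 40 °C under vacuum. The justification follows from what happens as the solvent leaves.

If a mass m of compound remains unadsorbed in a liquid volume V, its concentration is m/V. Evaporation shrinks V. For a crystalline solid of solubility S, saturation arrives at V = m/S, and crystals can form from then on. Cooling usually lowers S, so saturation comes earlier. This is the likely reason that fenofibrate loaded at 40 °C retains crystals and releases slowly, and is better loaded at the solvent's atmospheric boiling point, with vacuum saved for drying.

That argument requires a compound that can crystallize in the flask. This one was poured in as an oil, and it remains liquid both at room temperature and at 40 °C. However small V becomes, what remains is a liquid that capillary action can draw into the pores. Extra heat would have no crystallization to prevent.

Repeat the preparation, dry under vacuum, and check residual solvent, content and powder flow as usual.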